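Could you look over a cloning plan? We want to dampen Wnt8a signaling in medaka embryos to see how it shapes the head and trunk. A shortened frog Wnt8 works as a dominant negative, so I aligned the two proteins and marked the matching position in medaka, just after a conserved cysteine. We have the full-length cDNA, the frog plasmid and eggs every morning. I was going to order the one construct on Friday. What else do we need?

Order several truncations with neighboring endpoints, and let protein abundance and the direction of the phenotype choose among them. An alignment finds the equivalent residue but cannot tell you whether a protein ending there will accumulate and inhibit. Stopping 12 residues before the aligned position strengthens dominant-negative human WNT11 yet weakens frog Wnt11b, so neither length nor the cysteine is a dependable guide.

1. Clone your aligned endpoint, one about 12 residues earlier, and any other neighbors you can afford. Put the stop directly after native sequence, because an added tail can destroy activity.

2. Inject equal mRNA doses into siblings. Include full-length Wnt8a, the frog inhibitor and uninjected controls.

3. Blot for an epitope shared by all the medaka constructs. Divide each band by its loading control, then by the same ratio for full-length protein. A scarce truncation is likely to be weak. Dimers on a non-reducing gel do not establish potency.

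4. Score opposite outcomes separately. Wnt8 inhibition should favor anterior structures at the expense of trunk and tail, whereas excess signaling can duplicate the axis early or reduce eyes and forebrain later. Confirm these expectations with your references. A single count of deformed embryos would reward activators too.

5. Take the candidate that accumulates well and inhibits most clearly, and check that a known Wnt8 target falls. Plasmid injection gives later expression if early damage obscures the tissue. Rescue with wild-type ligand would support specificity.

6. Calculate embryo numbers from that construct's own pilot rates, since the frog reagent's potency may not carry over.

The evidence for this advice is narrow, covering one Wnt11 ortholog pair overexpressed in frog embryos. Your aligned construct could turn out best, and running its neighbors alongside it is how you will know.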